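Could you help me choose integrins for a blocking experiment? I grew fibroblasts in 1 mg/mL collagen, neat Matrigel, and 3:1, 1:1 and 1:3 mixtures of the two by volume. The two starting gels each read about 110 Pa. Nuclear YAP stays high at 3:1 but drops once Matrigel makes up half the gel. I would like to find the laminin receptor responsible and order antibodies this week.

Gel stiffness falls faster than protein concentration, so two equally stiff gels can make a softer mixture. Your 1:1 gel contains only 0.5 mg/mL collagen, which alone would have roughly a quarter to an eighth of its original modulus. Half-strength Matrigel is unlikely to make that up and may interrupt fibril connections. Expect stiffness to hold at 25% Matrigel and sink below both starting gels at 50–75%. YAP responds to mechanics, so its drop does not yet implicate a laminin receptor.

Before ordering, do the following.

1. Set each mixture on the rheometer for 30 minutes at 37 °C and read the storage modulus at 1 Hz and 1% strain. Use triplicates and your existing Matrigel lot, since the expected pattern rests on narrow evidence.
2. Compare fibril length and branching by confocal reflection against collagen diluted equally with buffer.
3. Rebuild the mixtures from stronger collagen, keeping it at 1 mg/mL final. Measure again, because Matrigel could now stiffen them.

If YAP still drops where stiffness and fibril structure are comparable, receptor blocking becomes worthwhile.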